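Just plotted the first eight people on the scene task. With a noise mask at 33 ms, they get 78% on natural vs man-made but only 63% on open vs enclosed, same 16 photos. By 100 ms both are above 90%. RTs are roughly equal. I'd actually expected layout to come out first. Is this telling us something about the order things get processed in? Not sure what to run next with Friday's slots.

Probably not yet. My best bet is that natural versus man-made is simply the easier distinction in these photos under this mask. An early advantage for naturalness is plausible, but a stronger signal gives the same pattern as an earlier one, and scores near ceiling at 100 ms can hide a lasting difference. Similar RTs don't settle it either.

The likeliest cause is the picture set. Straight edges and foliage give naturalness away in almost any patch, whereas openness is graded, and a few borderline photos could produce much of your gap. Before Friday, plot accuracy by photo and have a few colleagues rate each on both dimensions. If errors cluster on ambiguous scenes, replace them. Check that the gap appears in most of your eight people, too.

Next is the mask, which may disrupt coarse layout while sparing texture or colour. Greyscale photos matched for mean luminance and contrast, with masks made from phase-scrambled scenes, would give a fairer comparison.

The mask may also hide some photos better than others. If those are mostly natural, say, answering "natural" whenever nothing is visible boosts that task without helping openness. To check, add a short present/absent block with your 16 at 33 ms, half the trials mask-only. If the poorly detected photos share a category, adjust their contrast or replace them until detection is similar.

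On Friday, I'd test whether the gap survives matching for difficulty. Use 64 or more photos if you can, evenly split across the four category combinations, so people can't memorise them. Show each for 17 ms, with mask onset at 17, 33, 50, 67 and 100 ms, and counterbalance task order. Add an unmasked condition at a contrast low enough to give about 80% correct. At 48 trials per condition per task, that's 576 trials, or about 40 minutes.

If openness is also worse unmasked, general difficulty is the simplest explanation, and you should match the photos on that measure before retesting. If the tasks are equal unmasked and the photos are similarly detectable under the mask, but openness needs a longer interval to escape it, you have evidence that it needs more processing time, although that still doesn't imply sequential stages.

If new photos aren't feasible by Friday, run the same design with your 16 and treat it as a pilot for choosing intervals.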